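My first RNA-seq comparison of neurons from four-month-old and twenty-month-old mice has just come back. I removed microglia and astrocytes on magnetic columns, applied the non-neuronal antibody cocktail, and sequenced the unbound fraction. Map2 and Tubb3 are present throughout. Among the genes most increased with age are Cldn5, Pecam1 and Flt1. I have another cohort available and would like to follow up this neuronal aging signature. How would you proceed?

Reads from a negatively selected fraction come from every cell that escaped labeling. Your three genes are characteristic of endothelium, so the older samples probably carried more vessel cells. Detecting Map2 shows only that neurons are present. Although the cocktail can achieve 90% purity or higher, it can also let endothelial cells and oligodendrocytes escape.

Hold the next cohort until you have done the following.

1. Inspect each existing sample for Olig2 and the pericyte markers Kcnj8 and Rgs5.
2. Divide a suspension pooled from two spare old brains. Give one portion 10 µL of CD31 MicroBeads along with its anti-biotin beads.
3. Confirm by RT-qPCR that this portion has a larger Ct(Cldn5) − Ct(Map2). Findings vary by laboratory, so the benefit needs confirming locally, and pericytes may remain.
4. If Olig2 is prominent, try anti-O4 beads upstream of the cocktail.
5. Measure the remaining RNA, since you may have only tens of thousands of cells. Under roughly 100 ng, use the same low-input libraries for both ages.

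Then pursue the age differences that survive cleanup.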